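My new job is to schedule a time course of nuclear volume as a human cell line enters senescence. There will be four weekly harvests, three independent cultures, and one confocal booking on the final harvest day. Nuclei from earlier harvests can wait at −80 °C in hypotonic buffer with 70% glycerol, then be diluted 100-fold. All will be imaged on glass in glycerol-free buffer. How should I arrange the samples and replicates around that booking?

Writing out each sample's path, I see that three time points get preserved and the last goes straight to the microscope. A shared final buffer makes them look equivalent, but samples can carry a lasting mark of how they were kept. When handling changes at one point in a series, that mark looks like an event, and replication only reproduces it.

Here the early nuclei would probably read small and the final ones full-sized. Losing around 60% of volume in storage would produce an apparent 2.5-fold jump in the last week, in all three cultures. Since I expect senescent nuclei to enlarge, I would readily believe it.

The fact to schedule around is that isolated nuclei frozen in 70% glycerol can stay about a quarter down in width and a third down in height after dilution. The cause is unknown, and slow recovery isn't established, so I can't count on a long soak.

I'll put the booking after the last harvest and freeze every time point identically. I'll stagger the thaws to give equal delays before imaging, mix the running order, and measure width and height separately. Time in the freezer will still vary unless I stagger the culture starts, so I'll do that too, letting all four ages be harvested and frozen together. One extra preparation will be split, with at least 20 nuclei measured fresh and 20 thawed, to estimate our own storage effect. Only nuclei with the same storage history will go on the curve, and I'll label its values as thawed volumes.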